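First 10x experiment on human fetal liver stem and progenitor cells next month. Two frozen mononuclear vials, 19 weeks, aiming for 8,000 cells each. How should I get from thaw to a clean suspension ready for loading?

I'd thaw gently with DNase, then sort live CD34+ cells, which removes dead cells, debris and erythroid cells together. Aim to load within three hours.

- Thaw at 37°C until a sliver of ice remains. Dilute dropwise to 15 mL with warm IMDM containing 10% FBS and 0.1 mg/mL DNase I.
- Spin at 300 g for 10 minutes, wash in PBS with 1% BSA, filter at 40 µm and count.
- Fc block, then stain for CD34, CD45 and CD235a for 25 minutes on ice. Wash and add DAPI.
- Sort live CD34+ singlets, excluding CD235a-bright cells and keeping CD45-dim ones. Use a 100 µm nozzle and collect 50,000 or more into BSA-coated tubes.
- Wash into PBS with 0.04% BSA, without EDTA or DNase, which interfere with the chemistry. Use a swinging bucket and keep the supernatant until you've recounted.
- Aim for 700 to 1,200 cells/µL and over 85% viability. Load about 13,000 per sample for Next GEM 3' v3.1, or follow your kit's table.

Without a sorter, use dead cell removal and two CD34 columns, accepting lower purity. If HSCs are the priority, add CD38 and enrich the low fraction. Rehearse on spare cells first, especially the final spin, where small pellets disappear.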